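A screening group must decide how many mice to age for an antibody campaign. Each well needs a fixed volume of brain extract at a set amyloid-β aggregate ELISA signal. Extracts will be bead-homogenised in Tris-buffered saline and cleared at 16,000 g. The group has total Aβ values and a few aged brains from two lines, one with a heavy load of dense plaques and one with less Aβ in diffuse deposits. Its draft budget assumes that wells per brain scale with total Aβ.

The animal count follows from recoverable signal. A brain yielding supernatant volume V, which reaches the target at dilution factor d, supplies Vd of working extract. For W wells of volume v,

brains needed = Wv/(Vd),

rounded up, plus an allowance for losses.

Now consider what sets d. The supernatant contains small aggregates plus larger material that escapes the spin. Dense cores raise total Aβ but mostly pellet. Diffuse deposits probably shed fragments that remain suspended at 16,000 g. Thus the line with less Aβ can have the larger d and require fewer animals. At 100,000 g those fragments sediment, and the advantage can reverse.

Evidence for this is narrow and provides no conversion factor, so measure V and d in both lines at the intended age, using the campaign's assay. Also spin part of each supernatant at 100,000 g and calculate the sedimentable share from the concentrations, 1 − C100/C16.

If that share is high, the budget holds only with constant homogenisation, mixing during dispensing and no further clarification. Use d measured after thawing. If the campaign targets small oligomers, recalculate from the ultracentrifuged fraction.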